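A yeast geneticist would assume that any working phosphate transporter restores growth to a strain lacking its own. Weak ones can fail, probably because growth on inorganic phosphate alone requires them to supply the cell's entire demand.

Similarly, small RNA sequencing can miss viruses in thoroughly infected plants. The fragments it counts are made by the host's silencing defence, which may be weak in persistent infection. Both tests ask for more than the thing being sought.

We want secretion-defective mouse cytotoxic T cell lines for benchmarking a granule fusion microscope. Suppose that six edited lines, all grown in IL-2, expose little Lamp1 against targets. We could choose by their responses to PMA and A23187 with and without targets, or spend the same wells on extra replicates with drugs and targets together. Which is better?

The combined condition also has an added demand, and whatever fails such a demand looks inactive. Secretory capacity corresponds to the transporter or virus, and target attachment to sufficient supply or silencing. Extra replicates could therefore select, very precisely, a line whose fusion machinery works.

Take the first design. Bypassing the receptor does not bypass integrins, which can account for essentially all the secretion that targets add. Findings vary between laboratories, so first establish your control's response to 10 ng/mL PMA and 1 µM A23187 at 90 minutes. It may be modest, and must clearly exceed background. Favour lines in which this drugs-only response is reduced. Where only the target-dependent increment is lost, suspect adhesion or pulling, whatever CD69 shows. Confirm normal conjugation before adopting any line as a benchmark.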